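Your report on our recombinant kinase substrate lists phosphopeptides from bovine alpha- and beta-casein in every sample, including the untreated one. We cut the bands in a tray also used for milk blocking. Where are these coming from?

They almost certainly come from the milk in that tray. Alpha- and beta-casein are abundant milk proteins that stick to plastic, survive an ordinary rinse and transfer readily to a gel. They are also naturally phosphorylated, so they appear regardless of kinase treatment, and any phosphopeptide enrichment concentrates them further.

The other source worth considering is the MS workflow itself, because casein digests are widely used as phosphopeptide standards and can be spiked in or carried over. The quickest check is to look in the search results for other milk proteins, such as beta-lactoglobulin, which would support the tray, and to check the blank injected before your samples. Casein in that blank would point to instrument carryover. If it remains unclear, submit a protein-free piece of gel handled in the old tray alongside one handled in a new dish.

Your results are probably still usable. Keep the bovine caseins in the search database so that their spectra aren't misassigned to your substrate, then exclude them from the site list. Well-localised substrate sites that appear with kinase and are absent from the untreated sample still stand as candidates. Check those you follow up against replicate substrate-plus-ATP controls, since some recombinant preparations, though not all, give sporadic background sites that one control can miss. The main risk from the casein is that its abundant peptides have crowded out faint ones, so I'd repeat on that account only if substrate coverage is poor or an expected site is missing. Avoid normalising to total phosphopeptide signal, as casein will distort it.

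Next time, stain and destain in a new disposable dish or glassware reserved for MS, using fresh solutions. Cut the bands on a clean glass plate with a new blade and fresh gloves, and keep the forceps and everything else away from the western blotting bench. Washing the old tray is less reliable than replacing it. Include a blank gel slice with each batch, and cut the untreated band first so that phosphorylated substrate can't transfer to it. If your substrate is reasonably pure, you could also digest the reaction in solution and avoid gel handling altogether.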